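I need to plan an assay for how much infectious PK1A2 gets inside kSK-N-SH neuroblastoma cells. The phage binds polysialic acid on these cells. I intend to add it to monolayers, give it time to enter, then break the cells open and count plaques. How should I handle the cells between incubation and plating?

I need the surface cleared, or bound phage will count as internalized. Cold acid leaves PK1A2 attached and changes cell shape, and proteases inactivate free particles incompletely at best. The complete competition protocol removes all visible surface phage: two medium washes, three five-minute incubations at 37 °C in medium with 1 mg/mL polysialic acid, then five PBS washes. I'll follow all of it and verify removal. Then I'll titer gently lysed cells beside matched, unlysed ones and report the lysed titer minus the unlysed titer.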